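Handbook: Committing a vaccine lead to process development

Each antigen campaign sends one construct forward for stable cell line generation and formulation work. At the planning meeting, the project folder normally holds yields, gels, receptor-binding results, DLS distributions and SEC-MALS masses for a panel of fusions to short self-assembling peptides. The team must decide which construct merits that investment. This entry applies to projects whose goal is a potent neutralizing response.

1. Restore any candidate rejected only for its size. Fusions that appear monomeric by both sizing methods can be strongly immunogenic, and later development cannot recover a lead that was never tested.

2. Remove impure, precipitating, low-yielding or nonbinding constructs, because these faults prevent useful testing.

3. Compare receptor dissociation with that of unfused antigen in about six equimolar surface plasmon resonance runs. Replication matters because avidity may slow release only slightly.

4. Where animals permit, compare labeled fusion and unfused antigen in opposite draining lymph nodes for at least 72 hours, because early rankings can reverse.

5. Shortlist varied peptides, including apparent monomers. Use steps 3 and 4 only in a candidate's favor, since evidence for their predictive value is thin. In ties, prefer small or shielded scaffolds to limit anti-scaffold antibodies.

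6. Commit to a cell line only after immunization, which tests potency directly. Compare neutralization, antigen titers and anti-scaffold titers with an unfused control matched for boundaries, dose and adjuvant. Record which screens tracked the outcome.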